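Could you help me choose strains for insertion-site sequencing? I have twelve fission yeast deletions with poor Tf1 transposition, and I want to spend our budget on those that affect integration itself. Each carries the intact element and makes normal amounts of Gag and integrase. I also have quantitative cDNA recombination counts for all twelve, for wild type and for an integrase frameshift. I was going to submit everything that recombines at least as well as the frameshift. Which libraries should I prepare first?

That shortlist could spend your budget on strains with earlier defects. Your deletions retain integrase protein, which boosts recombination without catalyzing integration, while the frameshift loses it. A strain that only matches the frameshift is therefore about a third short.

Before preparing libraries, repeat the assay alongside several active-site mutants confirmed to make stable integrase that cannot integrate. Expect their mean to be near two-thirds of wild type. Set your cutoff slightly below the mean you measure, allowing for scatter, and sequence the strains that pass, treating them as late-step candidates.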